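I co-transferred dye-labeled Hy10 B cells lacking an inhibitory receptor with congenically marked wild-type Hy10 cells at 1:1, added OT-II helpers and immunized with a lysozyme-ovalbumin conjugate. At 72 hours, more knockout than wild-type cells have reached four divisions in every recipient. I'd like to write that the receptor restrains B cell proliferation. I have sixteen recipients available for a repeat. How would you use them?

Give eight mice the knockout:reference mix and eight a wild-type littermate:reference mix. Use one preparation of congenic reference cells, and match allotypes, ratio, cell dose, helpers and immunization. Equal groups matter because the decisive comparisons are between mice.

Your knockout cells may be taking scarce help from their partners. That could produce a gap in every recipient even if knockout division barely rose, so repeating only the original mix cannot settle your claim.

Score the fraction reaching four divisions within each population, and plot all four populations. Then estimate these differences with confidence intervals, using mice as replicates.

1. Knockout minus littermate gives the knockout's change under competition.
2. Reference beside knockout minus reference beside littermate gives the neighbors' change.
3. The first difference minus the second gives the corrected competitive gap, which cannot itself tell you who moved.

Check that the two control populations divide similarly. If the second difference dominates and recurs on repetition, report that knockout cells suppress their competitors' division. Evidence for such shifts comes from one receptor in mouse B cells, so let these measurements decide for yours.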